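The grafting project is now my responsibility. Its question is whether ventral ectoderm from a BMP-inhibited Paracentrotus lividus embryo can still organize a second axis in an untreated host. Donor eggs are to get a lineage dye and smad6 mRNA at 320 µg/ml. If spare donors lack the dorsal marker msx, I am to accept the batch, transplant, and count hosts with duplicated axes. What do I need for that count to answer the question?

Above all, I need donors that still have ventral ectoderm, and this recipe won't supply them. In P. lividus, more than roughly 220 µg/ml of smad6 mRNA suppresses the Nodal targets chordin and ectodermal foxA, and the ciliary band marker onecut/hnf6 takes over the ectoderm. I would be grafting tissue resembling a Nodal knockdown and blaming any failure on BMP.

The msx stain wouldn't warn me, since losing either signal removes it. I need chordin, which responds directly to Nodal.

So I'll start at 150 µg/ml, under the approximate 180 µg/ml limit for selective BMP inhibition. I'll fix spare donors beside uninjected siblings for in situs, just after swimming blastula for chordin and at mesenchyme blastula for msx. A gastrula sample will show whether onecut/hnf6 has spread only dorsally.

If both chordin and msx remain normal, I'll check the RNA or increase the dose and stain again. If chordin fades, I'll reduce the dose or knock down the BMP receptor with an Alk3/6 morpholino. I'll count grafts only from batches that keep normal chordin and lose msx.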